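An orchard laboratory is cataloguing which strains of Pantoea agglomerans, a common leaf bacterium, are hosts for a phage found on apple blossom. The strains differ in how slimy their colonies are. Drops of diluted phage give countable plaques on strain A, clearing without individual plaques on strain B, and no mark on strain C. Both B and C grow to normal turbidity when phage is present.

**Are B and C resistant?**

That is unresolved. Clearing is ambiguous, and both lawns and turbidity can miss replication. How often they do so in Pantoea is uncertain.

**What would decide it?**

Culture each with 10^4 PFU/ml for three days, subculturing 1:100 daily. Titre cell-free samples on A, because A can reveal progeny as plaques.

**Which outcome shows replication in liquid?**

The final titre must be detectable and far exceed the roughly 1 PFU/ml left by two transfers. Phage alone should fade away, and bacteria alone should yield no plaques.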